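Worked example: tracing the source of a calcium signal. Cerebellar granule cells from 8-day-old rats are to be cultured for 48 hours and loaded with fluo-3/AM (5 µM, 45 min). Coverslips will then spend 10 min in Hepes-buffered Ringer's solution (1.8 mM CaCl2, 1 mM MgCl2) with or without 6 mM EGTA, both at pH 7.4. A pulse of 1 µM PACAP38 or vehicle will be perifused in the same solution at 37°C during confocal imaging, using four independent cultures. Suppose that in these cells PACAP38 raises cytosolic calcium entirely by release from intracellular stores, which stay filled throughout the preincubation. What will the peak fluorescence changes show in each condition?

Fluo-3 brightens as cytosolic calcium rises, whatever its source. At pH 7.4, 6 mM EGTA reduces the 1.8 mM external calcium to a free concentration of roughly tens of nanomolar, effectively removing influx. EGTA does not cross the plasma membrane, so it does not chelate the calcium released inside the cell. The stores remain filled, leaving the same supply available in both conditions.

Could EGTA nevertheless shrink the response by weakening PACAP binding? That would require binding to depend strongly on external divalent ions. The PAC1 receptor recognises PACAP through peptide–protein contacts that do not need a calcium bridge, and EGTA leaves most of the magnesium free. The pH is also matched. Moreover, 1 µM PACAP38 is roughly a hundred to a thousand times the concentration needed for half-maximal binding, so even a tenfold loss of affinity would leave the receptors almost fully occupied. Receptor activation, IP3 production and store release should therefore proceed normally.

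Each peak is expressed as ΔF/F₀ against its own baseline, and the conditions are compared within each of the four cultures.

PACAP38 will produce a clear, transient fluorescence rise with about the same peak in normal Ringer's solution and in EGTA, while vehicle will produce essentially no change in either. The preserved peak correctly identifies intracellular stores as the source.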